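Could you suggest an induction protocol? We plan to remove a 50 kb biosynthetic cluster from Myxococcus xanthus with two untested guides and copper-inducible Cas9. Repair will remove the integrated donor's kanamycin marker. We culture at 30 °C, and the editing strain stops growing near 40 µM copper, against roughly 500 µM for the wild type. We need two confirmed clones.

With those numbers it's tempting to settle on two days at 25 µM, but then a dose adequate for strong performers would be deciding the fate of unknown ones. Less efficient systems often give nothing until pushed harder. Bacillus mutants that assimilate ammonium by a substitute route, for instance, can fail to turn up on standard agar, probably because the recipe supplies only enough for the efficient native route.

For a weak guide, the scarce ingredient is probably Cas9. Mild induction could leave you with no clones and a false belief that both guides are useless.

Your 40 µM limit applies to continuous expression. Cells can take about five times that for one generation and recover afterwards. Grow them for about 48 hours with selection and no inducer, wash, and give 200 µM copper for four hours without kanamycin. Plate in soft agar without inducer, wait five to seven days, and patch about 300 colonies per guide. Confirm kanamycin-sensitive ones by PCR from outside the arms and by sequencing. These settings rest on little evidence and won't rescue every guide, but don't abandon either of yours without trying them.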